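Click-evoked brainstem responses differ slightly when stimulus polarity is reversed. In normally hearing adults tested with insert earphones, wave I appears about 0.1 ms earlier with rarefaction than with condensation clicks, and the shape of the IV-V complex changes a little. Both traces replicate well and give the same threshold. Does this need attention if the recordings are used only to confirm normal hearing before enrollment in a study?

No, this is a normal polarity effect and needs no follow-up. A rarefaction click initially moves the basilar membrane in the direction that excites the hair cells, so wave I often appears slightly earlier. A difference of about 0.1 ms and small changes in the IV-V complex are both common in healthy ears. Replicable traces with matching thresholds are what matter for enrollment, so you can use the recordings you have.

For the remaining participants, choose one polarity and write it into the protocol. I would use rarefaction, which usually gives a clear wave I, unless your reference values were collected another way. Keep the level and click rate matched to those values too, and check that the insert tubing delay of about 0.9 ms is handled the same way. Alternating polarity is also fine and helps when stimulus artifact is troublesome, though it can broaden the peaks slightly.

The polarity finding that would warrant referral is an early waveform that inverts completely while the later neural waves are absent or grossly abnormal. That suggests auditory neuropathy, and your recordings do not show that pattern.

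If the study requires normal hearing at specific frequencies, include a pure-tone audiogram, because clicks can miss low-frequency or narrow losses. A common criterion is 20 dB HL or better from 250 Hz to 8 kHz in both ears.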